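To assemble a bacterial genome from a mostly mammalian sample, researchers discard the sequence reads that match the host and call the remainder bacterial. But repetitive host DNA slips through, inflating the apparent bacterial coverage and even assembling into false plasmids. Whenever a mixed total is named after one ingredient, that ingredient gets credit for the rest.

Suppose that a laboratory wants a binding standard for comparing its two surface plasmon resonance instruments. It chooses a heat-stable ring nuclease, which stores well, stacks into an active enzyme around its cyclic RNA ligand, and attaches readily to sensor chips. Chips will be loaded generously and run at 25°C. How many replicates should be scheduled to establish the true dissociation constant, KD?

The answer depends on what is being replicated. These instruments register material leaving a surface, and when there are two ways out, assigning all the traffic to one exaggerates it. Intact RNA letting go corresponds to the bacterial reads, and cut RNA drifting away to the host repeats. Crowded nuclease molecules probably assemble on the chip and cleave their ligand, and binding can look about fifty times weaker than it is. Stacking brings no evident tightening in return. Identical replicates would simply agree on the wrong number.

Unlike reads, the two kinds of departure cannot be sorted afterwards, so the instrument time should first go to varying the surface. Schedule about six densities, coupling twofold protein dilutions from 1 µM to 30 nM. On each, run the natural ligand and a non-cleavable analogue. The natural ligand's KD should fall and then level off as the protein thins out, while the analogue's holds steady. Check that the two agree on that plateau, and use the scatter there to decide the number of replicates.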